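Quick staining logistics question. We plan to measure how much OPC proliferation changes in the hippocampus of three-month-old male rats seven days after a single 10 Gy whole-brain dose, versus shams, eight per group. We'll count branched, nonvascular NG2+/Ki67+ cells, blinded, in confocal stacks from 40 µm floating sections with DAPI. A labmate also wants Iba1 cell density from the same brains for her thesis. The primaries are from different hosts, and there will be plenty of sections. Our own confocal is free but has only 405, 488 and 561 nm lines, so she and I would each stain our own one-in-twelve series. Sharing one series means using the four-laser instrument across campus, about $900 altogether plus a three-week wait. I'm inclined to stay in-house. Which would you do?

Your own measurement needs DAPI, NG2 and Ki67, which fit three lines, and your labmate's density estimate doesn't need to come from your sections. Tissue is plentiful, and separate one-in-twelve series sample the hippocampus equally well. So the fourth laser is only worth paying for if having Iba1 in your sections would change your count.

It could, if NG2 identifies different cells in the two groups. Your criteria deal with pericytes, but radiation also provokes microglia, which can express NG2 after some injuries. If they made up the same fraction of your count in both groups, they would cancel in the ratio. A treatment that acts on microglia gives you no right to assume that. Nor could you correct the count from your labmate's densities, which say nothing about which cells are dividing or carrying NG2.

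Argument alone gets you only as far as a possible bias, and you might reasonably expect intact tissue and a branching rule to protect you. Experimental evidence, though limited, is what suggests that they don't. Dividing microglia can be both branched and NG2 positive, and at your age, dose and interval, microglial division rises around eightfold even while total microglial density falls.

I would pay the $900, wait the three weeks and share one series stained for DAPI, NG2, Ki67 and Iba1. Score nonvascular NG2+/Ki67+ cells as presumptive OPCs only when they lack Iba1, using steps of about 0.5 µm so that a neighbouring process isn't mistaken for double labelling. Calculating the fold change with and without that exclusion will reveal the size of the bias in your tissue, which I can't predict.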